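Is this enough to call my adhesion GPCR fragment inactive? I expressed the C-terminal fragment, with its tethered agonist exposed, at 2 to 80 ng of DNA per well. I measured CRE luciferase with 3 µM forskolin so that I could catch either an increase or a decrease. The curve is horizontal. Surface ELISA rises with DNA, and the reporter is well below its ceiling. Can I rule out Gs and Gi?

Ruling them out could mislabel a fragment that activates both. Their opposing effects on cyclase can balance at intermediate forskolin, however much headroom remains.

Run your DNA series without forskolin, at your present dose and at about 50 µM, plotting fragment signal over matched vector signal. Gs shows best against a quiet background, and Gi against a strongly stimulated one.

Also remove each contribution separately. Uncouple Gi/o with pertussis toxin and look for stimulation. Then compare Gαs/olf knockouts with parental cells and look for emerging inhibition, first checking that forskolin still gives enough signal to suppress.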